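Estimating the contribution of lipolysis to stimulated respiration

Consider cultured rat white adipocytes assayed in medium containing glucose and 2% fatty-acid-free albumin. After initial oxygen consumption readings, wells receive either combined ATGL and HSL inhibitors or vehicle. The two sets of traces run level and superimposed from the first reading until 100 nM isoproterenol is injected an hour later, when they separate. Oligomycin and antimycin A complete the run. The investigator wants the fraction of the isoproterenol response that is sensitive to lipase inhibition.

Subtract the rate just before isoproterenol from the peak, and compare the increments in the ordinary way. This calculation is sound when pretreatment leaves resting respiration unchanged.

It fails when an inhibitor raises respiration by itself, as thapsigargin can in adipocytes. The increment then shrinks even if the peak is unaffected, and the response must be measured from the pre-drug rate. In the present assay, the traces remain level across the inhibitor injection and throughout the following hour. Both baselines therefore coincide, and no correction is needed.

1. Plot the complete traces, and identify any wells with failed injections or detached cells.
2. Average the last few readings before isoproterenol to obtain each well's baseline, using the same window throughout the plate.
3. Find the stimulated peak by the same rule in every well, and subtract that well's baseline.
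4. Average the increments within each group, and calculate the sensitive fraction as 1 − (mean inhibitor increment / mean vehicle increment). Zero means that the response is intact, and one means that it is abolished.
5. Examine the final injections. Loss of the stimulated respiration after oligomycin indicates that it is ATP-linked, while the rate remaining after antimycin A is nonmitochondrial.
6. Check viability, and test respiratory capacity with FCCP in parallel wells, since damaged cells also respond poorly.
7. Repeat with independent cultures, and report the fraction and its variation alongside the traces.

Once toxicity is excluded, a reduced increment can be read as a real loss of stimulated respiration, consistent with dependence on lipolysis. Knocking down the lipases provides independent confirmation. The estimate applies to these cells under these conditions, and albumin may bind some of the inhibitors, so state the medium composition and doses when reporting it.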